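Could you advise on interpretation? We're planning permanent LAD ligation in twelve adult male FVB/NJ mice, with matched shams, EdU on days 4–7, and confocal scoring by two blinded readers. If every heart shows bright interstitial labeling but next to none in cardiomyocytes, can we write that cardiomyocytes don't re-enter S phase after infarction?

Your claim would cover the whole recovery, while your observations stop once the fastest cells have responded. Such a cutoff turns delay into apparent inability, however well replicates agree. Sulfonamide-resistant bacteria get missed this way: the surrounding lawn looks finished at two days, but their colonies need up to a week.

Your interstitial cells are that lawn, and trusting them would lead you to deny a response that is still ahead. Cardiomyocyte labeling in your model is highest at roughly days 12–15, and week one shows a tenth as much at best. Before writing that sentence, give 200 µg EdU daily on days 12–15 and take the hearts on day 17. Count thousands of cardiomyocyte nuclei, since only about 0.5% at the border and 2% within the infarct will be positive.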